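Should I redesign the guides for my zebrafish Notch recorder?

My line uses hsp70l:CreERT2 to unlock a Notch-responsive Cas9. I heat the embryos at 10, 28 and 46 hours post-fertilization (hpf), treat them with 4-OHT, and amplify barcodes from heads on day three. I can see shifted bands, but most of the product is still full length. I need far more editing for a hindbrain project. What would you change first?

Switch to many short heat pulses in continuous 4-OHT. Each shock probably recombines few cells, so three distant shocks barely outperform one.

At 8 hpf, give 35 minutes at 37°C, then incubate overnight in 10 µM 4-OHT. From 24 hpf, thermocycle embryos individually in PCR tubes containing 100 µl of that solution. Run 16 cycles of 25 minutes at 37°C and 45 at 28.5°C, with lid heat off, refreshing the drug after four.

Expect mostly edited barcodes, similar survival and larger deletions. Evidence is slim, so confirm against single-shock siblings.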